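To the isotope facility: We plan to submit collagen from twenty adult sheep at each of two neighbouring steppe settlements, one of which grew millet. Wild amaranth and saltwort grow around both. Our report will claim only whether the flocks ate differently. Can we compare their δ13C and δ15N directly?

Reply: This resembles designs in which a measurement has two contributors and one gets all the credit. The underside of a wheat leaf, for instance, can look wetter by reflectance, probably because structure affects the reading.

With sheep, the equivalent mistake is to credit manure for enrichment from wild C4 herbs, which can run about 2.3‰ above C3 herbs in semi-arid northern China. Findings are mixed, so anyone claiming manuring should check that offset locally and subtract it, scaled by the difference in C4 intake.

That mistake requires attributing the gap to a particular food, which your report won't do. Eating more wild C4 herbs is itself eating differently. Go ahead with a joint test of both uncorrected values, counting each animal once.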